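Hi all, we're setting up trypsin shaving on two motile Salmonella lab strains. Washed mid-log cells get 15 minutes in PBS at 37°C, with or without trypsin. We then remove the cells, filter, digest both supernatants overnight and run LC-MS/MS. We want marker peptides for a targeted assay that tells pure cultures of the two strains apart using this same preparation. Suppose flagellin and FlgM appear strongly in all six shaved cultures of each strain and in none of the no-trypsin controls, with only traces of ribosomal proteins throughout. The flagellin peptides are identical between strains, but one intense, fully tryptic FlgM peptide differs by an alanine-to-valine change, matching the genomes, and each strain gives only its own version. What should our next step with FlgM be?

FlgM appears strongly in all six shaved cultures of each strain, and each strain gives only the peptide its genome predicts. Flagellin is equally reliable but cannot distinguish them. The aim is to identify pure cultures with this same preparation, so what matters is whether the FlgM difference is real and repeatable.

FlgM is an unexpected shaving hit, since it acts in the cytoplasm as an anti-sigma factor. Extensive lysis is unlikely with only traces of ribosomal proteins. Motile Salmonella also export FlgM through completed hook and basal body structures, so there is an ordinary route out of intact cells.

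Simple secretion should put it in the controls too, because both supernatants are digested overnight. However, the arms differ in more than surface cleavage. One is filtered as peptides and the other as intact protein, which could be lost on the membrane, and trypsin might also alter export or protect the signal by cutting FlgM before it sticks to cells. The contrast therefore does not establish that FlgM is a surface protein. None of these possibilities changes its sequence, though, and the assay will use the trypsin treatment that already yields it. Resolving its location would not change the marker decision.

Between the strains, differences in growth or export could change the amount of FlgM, but could not turn one allele into the other. Alanine to valine adds about 28 daltons, which a chemical modification could mimic, but agreement with both genomes and the reciprocal pattern make that very unlikely. The substitution leaves the tryptic sites intact. Unequal ionization matters little when the call depends on which version is present.

I would go ahead and build the targeted assay around the two FlgM peptides, using the preparation unchanged. I would include heavy-labeled versions of both to confirm retention times and fragments spanning the substitution, then test fresh, blinded mid-log cultures, treating a sample with neither peptide as a failed preparation. I am quite confident that this will separate these two strains under these conditions, even though the reason for the trypsin dependence remains open.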